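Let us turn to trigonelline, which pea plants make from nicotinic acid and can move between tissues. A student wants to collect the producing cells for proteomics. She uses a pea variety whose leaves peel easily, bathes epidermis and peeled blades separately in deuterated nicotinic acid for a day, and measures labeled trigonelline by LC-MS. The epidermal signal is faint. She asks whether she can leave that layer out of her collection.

She cannot decide yet, because a faint signal may mean that the peel failed to keep its product. Lupin epidermis makes alkaloids actively, yet retains almost none after several hours alone in medium. Pea may behave differently, so she should compare unlabeled trigonelline in fresh and bathed peels. A large drop would make her negative result uninterpretable.

The safer design is to deliver the precursor through the petiole of an entire detached leaf, removing the epidermis only when she is ready to freeze it. She should sample at least three leaves per time point across a day, including early hours, with unlabeled controls. Dose and timing will need a pilot.

Transport remains possible in an intact leaf, so she needs three checks. First, which fraction leads in normalized labeled trigonelline and in 100 × labeled / (labeled + unlabeled)? Second, does its supply of labeled nicotinic acid account for that lead? Third, does independent localization, such as early mass spectrometry imaging, agree? Those answers tell her which cells to collect.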